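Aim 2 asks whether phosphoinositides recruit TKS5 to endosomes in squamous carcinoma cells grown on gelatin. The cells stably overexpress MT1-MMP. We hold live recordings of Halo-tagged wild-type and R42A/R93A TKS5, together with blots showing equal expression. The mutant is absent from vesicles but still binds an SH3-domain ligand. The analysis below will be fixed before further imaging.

The two arginines in this construct serve separable functions. R42A abolishes detectable phosphoinositide binding while leaving MT1-MMP association and most endosomal recruitment. R93A leaves most lipid binding while abolishing association and recruitment. Our recordings therefore cannot isolate the lipid effect, and intact SH3 binding says nothing about partners of the PX domain.

**Qualifying the constructs.** Both single mutants will undergo lipid-strip and MT1-MMP co-immunoprecipitation assays, as full-length proteins and isolated domains. Each must lose one activity and retain the other.

**Primary analysis.** We will compare intensity in segmented endosomes at equivalent TKS5 and MT1-MMP levels. R42A against wild type will estimate lipid dependence, and R93A against wild type will estimate partner dependence.

**Independent checks.** Wild type will be followed for 15 minutes in 6 µM SAR405, with invadopodia as the pool expected to persist. MT1-MMP lacking its cytosolic tail will be tested in a knockout background.

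**Decision rule.** We will report two contributing inputs if the mutants and checks concur. That conclusion will not establish direct binding or the balance at endogenous MT1-MMP levels.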